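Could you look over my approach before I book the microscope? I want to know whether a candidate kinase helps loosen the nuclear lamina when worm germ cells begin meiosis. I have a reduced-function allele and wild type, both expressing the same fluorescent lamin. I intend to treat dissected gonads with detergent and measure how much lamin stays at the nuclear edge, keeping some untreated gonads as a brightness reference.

Give the untreated gonads a full analysis of their own. A weakened kinase may phosphorylate enough lamin for detergent to remove it, yet too little to drive its usual relocation inward.

1. Capture single equatorial confocal sections of untreated mitotic and transition-zone nuclei, keeping the interior above background.
2. Subtract background from mean rim and interior intensities, then divide rim by interior.
3. Within each gonad, divide the average transition-zone ratio by the average mitotic ratio.
4. Test these per-gonad values between genotypes.

Expect wild type below 1. A rise toward 1 implicates the kinase even if extraction looks ordinary.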